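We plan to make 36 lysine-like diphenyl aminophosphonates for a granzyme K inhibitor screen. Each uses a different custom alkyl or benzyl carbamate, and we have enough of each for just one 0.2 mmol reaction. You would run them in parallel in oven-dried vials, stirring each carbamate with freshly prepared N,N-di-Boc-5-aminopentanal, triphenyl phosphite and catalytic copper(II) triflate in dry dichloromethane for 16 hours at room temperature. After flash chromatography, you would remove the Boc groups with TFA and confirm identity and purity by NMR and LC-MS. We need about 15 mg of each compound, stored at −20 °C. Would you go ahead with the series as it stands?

I first check that the route gives the right compounds. The carbamate condenses with the aldehyde, triphenyl phosphite adds, and the aldehyde carbon becomes the alpha carbon bearing a four-carbon aminoalkyl chain. That is the lysine analogue. Copper triflate in dichloromethane is a reasonable way to promote this reaction, and double Boc protection removes the NH that would otherwise cyclize onto the aldehyde.

Quantity looks comfortable. The benzyl member weighs about 580 g/mol as its TFA salt, so 0.2 mmol gives roughly 116 mg in theory and I need only about 13% overall. Diphenyl phosphonates generally tolerate silica and TFA, and cold storage as dry salts should keep the amine from attacking phosphorus.

I am less sure that the protection lasts. One Boc of an N,N-di-Boc amine is unusually labile to Lewis acids, and here it faces a metal triflate, plus any acid from phosphite hydrolysis, for 16 hours. Losing it from the product would be harmless. Losing it from the aldehyde would allow closure to the six-membered hemiaminal, then an N-Boc iminium that could give the enecarbamate or a piperidine phosphonate, leaving my custom carbamate out altogether. I can only guess whether this outruns the desired condensation. Fresh aldehyde and dry vials do not settle it, and a failure would be shared by all 36 irreplaceable reactions.

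The deprotection also has to spare each custom carbamate. Ordinary primary alkyl and benzyl groups survive brief TFA treatment, but tertiary alkyl or electron-rich benzyl groups, such as para-methoxybenzyl, would be cleaved. I have not seen the structures, and final LC-MS would reveal the loss too late.

I would not commit the series yet, because the risk of an unrecoverable common failure is real and cheap to test. I would first take commercial benzyl carbamate through the exact sequence at 0.2 mmol, and set aside any acid-labile carbamates for a different side-chain protecting group. If the pilot gives comfortably more than 15 mg of the correct product, I would run the rest.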